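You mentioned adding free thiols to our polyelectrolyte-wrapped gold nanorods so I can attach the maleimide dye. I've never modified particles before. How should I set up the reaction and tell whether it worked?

I'd use Traut's reagent (2-iminothiolane), which converts primary amines to thiols. This assumes an amine-bearing outer layer such as poly(allylamine), or PAH. If yours ends in polystyrene sulfonate or polyacrylic acid, add a PAH layer first. PDADMAC won't react and needs an anionic layer followed by PAH.

1. Record a UV-visible spectrum of 1 mL of rods at an optical density near 1.
2. Spin at about 8,000 g for 10 minutes and resuspend in 10 mM HEPES, pH 7.5 to 8. Repeat to remove free polymer. Avoid Tris, which contains an amine, and phosphate, which can clump PAH-coated rods.
3. Add freshly dissolved Traut's reagent, starting at 0.1 mM, and mix gently for 30 to 60 minutes at room temperature.
4. Wash twice into 10 mM HEPES, pH 7. Continue immediately, because these thiols are lost on standing.
5. Add dye from a dry DMSO stock to about 5 to 10 µM and leave for two hours in the dark.
6. Wash until the supernatant is no longer fluorescent.

Run a second tube identically without Traut's reagent. More dye retained on the treated rods is your best evidence of success, since dyes also stick to polyelectrolytes. Gold can quench fluorescence, so compare unbound dye in the supernatants too. Ellman's assay can confirm thiols before labeling if you pellet the rods and read at 412 nm, but it may need a larger batch.

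Finally, repeat the spectrum. A shift of a few nanometers is normal, whereas marked broadening or a pellet that won't redisperse means aggregation, so reduce the reagent and spin more gently. If labeling is weak, try 0.5 mM Traut's reagent, or use SATA, which adds protected thiols that you release with hydroxylamine when needed.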